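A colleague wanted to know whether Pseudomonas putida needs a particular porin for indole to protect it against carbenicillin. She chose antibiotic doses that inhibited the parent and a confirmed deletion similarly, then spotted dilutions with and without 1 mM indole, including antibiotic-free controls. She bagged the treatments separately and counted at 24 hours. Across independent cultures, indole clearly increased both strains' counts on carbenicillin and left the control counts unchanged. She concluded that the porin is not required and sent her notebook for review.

Her conclusion is sound, and a single indole concentration is enough to support it.

The result that calls for caution in this assay is a mutant with no apparent protection. Mutations can raise or lower the indole concentration that works, so such a strain needs an indole series, alongside an adjusted antibiotic dose, before anyone declares the gene necessary. Her deletion is already protected at 1 mM. That shows directly that protection can happen without the porin, so the review can follow the usual steps.

First, check the challenge. Carbenicillin should sharply reduce both strains' growth without indole, leaving room to see a rescue. She matched the inhibition and could see an increase in each strain.

Second, check the handling. Separate bags kept protective indole vapour away from the untreated plates, and the common reading time makes the counts comparable.

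Third, put a number on the effect. For each culture, divide the viable count on carbenicillin plus indole by the count on indole alone. Divide the count on carbenicillin alone by the count with neither compound. Protection is log10 of the first fraction minus log10 of the second, with empty spots treated as detection limits. Her unchanged control counts show that indole alone did not reduce viability.

Fourth, look at the growth pattern. Any isolated or irregular survivors should be regrown without either compound and retested for stable resistance. Regular spots that thin out with dilution in every repeat are what protection should look like.

Finally, match the wording to the question. She can write, "The porin is not required for indole protection against carbenicillin under these conditions, because the deletion was reproducibly protected at 1 mM." This makes no claim that the two strains have identical dose responses, which she did not set out to test. I would approve the entry without asking for further indole concentrations.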